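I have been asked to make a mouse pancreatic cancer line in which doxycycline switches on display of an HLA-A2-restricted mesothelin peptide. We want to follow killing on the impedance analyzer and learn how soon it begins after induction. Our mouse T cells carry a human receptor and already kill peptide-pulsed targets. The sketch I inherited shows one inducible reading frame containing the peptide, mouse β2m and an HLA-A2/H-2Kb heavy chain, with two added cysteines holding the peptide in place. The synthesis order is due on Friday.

The inducible promoter changes nothing about the protein. This is a chimeric single-chain trimer with mouse β2m and a disulfide trap, a combination that can go entirely unrecognized. I could spend weeks blaming induction for absent killing. Switching to Y84A is no remedy, since that version can fail too.

I will order the human β2m leader followed directly by the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimera. I will keep Y84 and introduce H74L, using mature numbering. I also need an irrelevant-peptide twin.

Before timing anything, I will retest the T cells on pulsed cells carrying the untethered heavy chain and stain the induced lines for human β2m. Staining cannot prove recognition, so I will also pilot killing and cytokine release against both trimers, including undiluted supernatant.

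Support for this design is narrow, and I cannot say whether human β2m, Y84 or H74L is what matters. If my epitope fails, I will vary β2m species and groove substitutions separately and choose by specific response.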